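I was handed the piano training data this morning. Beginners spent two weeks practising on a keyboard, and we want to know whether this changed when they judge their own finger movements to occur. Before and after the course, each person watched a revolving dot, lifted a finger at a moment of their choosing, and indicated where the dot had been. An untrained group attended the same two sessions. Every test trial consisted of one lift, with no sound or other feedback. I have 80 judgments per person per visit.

My first thought is whether anyone could have timed the wrong thing. When a movement is followed by a tone, occasional reports of the tone drag the movement mean later by about the mistake rate times the gap, imitating binding. But these trials contain only the lift. With no second event to report, a false-report mixture has nothing to describe.

I'll therefore average reported minus actual lift time for each visit, subtract each person's first mean from their second, and compare those changes between groups with Welch's t test and a confidence interval.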